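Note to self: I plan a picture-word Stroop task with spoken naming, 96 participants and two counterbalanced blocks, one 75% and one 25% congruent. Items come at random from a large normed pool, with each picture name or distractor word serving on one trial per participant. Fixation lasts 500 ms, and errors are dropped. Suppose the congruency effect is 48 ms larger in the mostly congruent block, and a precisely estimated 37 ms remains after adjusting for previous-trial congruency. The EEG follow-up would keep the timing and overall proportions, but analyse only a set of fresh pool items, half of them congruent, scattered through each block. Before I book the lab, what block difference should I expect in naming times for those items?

The 48 ms comes from a design in which no picture name or distractor word recurs for a participant. That matters, because a proportion effect can arise when people learn which response goes with a repeated word, and such learning would not transfer to new items. Here there is nothing of that kind to learn. Every trial in the first experiment already uses a fresh item.

Random draws from the same pool should also balance naming difficulty across conditions, and counterbalancing should spread practice and fatigue across blocks. Dropping errors may trim some difficult incongruent trials, but the same rule will apply in the follow-up, so I don't expect it to create a discrepancy.

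Now I picture one of the analysed items arriving. It looks like any other, so the participant cannot treat it as belonging to a half-congruent set. It meets whatever reliance on the word the surrounding block has encouraged. The other items must be more strongly biased to preserve the overall proportions, but the stream the participant experiences is still 75% or 25% congruent.

It also has a predecessor, which will be congruent about three quarters of the time in one block and a quarter in the other. Balancing the analysed items does not balance the trials before them. The roughly 11 ms removed by adjustment should therefore remain in the raw naming times, making 37 ms the forecast only for a similarly adjusted analysis.

The remainder need not be sustained control. It could include longer trial history or a learned response rhythm, encouraged by the fixed fixation. That would affect how I interpret the EEG, but with timing and proportions retained, those influences should reach the new items too. Analysing fewer trials will widen the uncertainty without shrinking the expected effect.

I expect the congruency effect for these items to be about 45 to 50 ms larger in the mostly congruent block, or about 37 ms after adjustment. I would book the lab, sizing the analysed set to detect the smaller figure. I am quite confident of the direction and moderately confident of the size.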